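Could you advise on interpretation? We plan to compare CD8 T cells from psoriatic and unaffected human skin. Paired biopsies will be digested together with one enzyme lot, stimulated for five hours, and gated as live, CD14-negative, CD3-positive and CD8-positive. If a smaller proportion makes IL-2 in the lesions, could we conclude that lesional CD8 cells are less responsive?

Batch variation is the usual objection, but processing the pairs together with one enzyme lot addresses it.

My concern is that a single antigen disqualifies cells outside the setting where that rule was established. Unsurveyed places can hold unexpected positives. The mouse gene-deletion tool γGT-Cre, for instance, is used as kidney-specific yet can act in the spine, possibly producing deformities that are then attributed to the kidney.

Your equivalent assumption is that CD14 means myeloid. In liver, true CD8 T cells can acquire it, and those cells are especially strong producers of cytokines, including IL-2. If lesions contain more of them, your gate could create the apparent weakness. Liver results vary among labs, and for your skin samples this remains a suspicion.

Before concluding anything, record CD14 separately and drop the CD14-negative requirement. Use scatter, tight singlet gates and CD3 to remove myeloid cells. Measure the CD14-positive share in a freshly stained portion of each biopsy, then calculate IL-2 responses with and without that subset. A real overall deficit should survive its inclusion.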